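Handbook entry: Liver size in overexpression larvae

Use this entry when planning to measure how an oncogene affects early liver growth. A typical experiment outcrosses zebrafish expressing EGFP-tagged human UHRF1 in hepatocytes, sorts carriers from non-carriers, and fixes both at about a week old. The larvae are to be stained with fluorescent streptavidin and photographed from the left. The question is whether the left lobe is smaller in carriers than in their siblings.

1. Collect both groups at 5 days post fertilization (dpf) as well as at the endpoint. At 5 dpf, EGFP and streptavidin give comparable areas in carriers, which provides a reference for your staining.

2. Fix, block and stain the groups together at each age. Shared reagents make it easier to distinguish a bad batch from a problem confined to one genotype.

3. Photograph streptavidin, EGFP and anatomy, using differential interference contrast or a nuclear counterstain for the last. Streptavidin binds the biotin naturally enriched in liver and gut, so its signal depends on cell contents as well as organ size.

4. **Trace carriers by EGFP and siblings by streptavidin.** This step affects the result most. Carrier livers can lose the stain by 7 dpf while remaining green, even as sibling livers stain well. A streptavidin outline would then make an existing liver seem small or absent. If, as is likely, the loss comes from hepatocytes giving up specialised functions such as accumulating biotin, a fresh tube of stain will do little for it.

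5. Count unstained livers in each group, and keep those larvae. Rejecting them as technical failures could eliminate every carrier.

6. Compare each label's area with the anatomical outline at both ages. If the reporter also skips altered tissue in older larvae, a real size deficit will look larger than it is, and agreement at 5 dpf will have given no warning.

7. Record the label used for each group. When comparing carriers only with other carriers, use EGFP for all of them, which avoids mixing labels.

8. Choose the final measurement. Accept the EGFP and streptavidin areas when they follow the anatomical borders in their respective groups. When neither label does, measure every group from anatomy.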